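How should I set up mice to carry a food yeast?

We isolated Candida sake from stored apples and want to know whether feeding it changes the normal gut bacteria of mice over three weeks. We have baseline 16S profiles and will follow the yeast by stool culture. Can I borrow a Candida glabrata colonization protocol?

Such protocols usually add antibiotics, which would themselves change your bacterial profiles. Pilot plain water across several cages first.

After one gavage of 10⁸ cells, C. glabrata can persist untreated for three weeks near 10³ CFU/g of cecum. However, that evidence comes from one facility. Elsewhere it can disappear within days, for unknown reasons, and your species may never establish.

Culture undiluted stool homogenates twice weekly and cecum on day 21, under conditions suiting your yeast, and state your detection limit. Proceed if most mice plateau and remain positive while saline controls stay negative.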